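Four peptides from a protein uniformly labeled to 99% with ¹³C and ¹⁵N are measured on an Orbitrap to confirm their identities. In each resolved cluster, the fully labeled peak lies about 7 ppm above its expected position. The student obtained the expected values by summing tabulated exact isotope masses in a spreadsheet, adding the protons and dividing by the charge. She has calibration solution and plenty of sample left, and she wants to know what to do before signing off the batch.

Question 1. Recalibrating the instrument comes first, but why?

A similar ppm offset across four different peptides is the usual sign of a shifted mass scale. She should run the calibration solution, recalibrate, and measure the sample again.

Question 2. When would the predicted masses be the stronger suspect, and does that apply here?

They would be suspect if they came from a natural-abundance simulator such as isotopicdist with only its abundances raised to near 100%. Limited evidence suggests that this can move peptide peaks by more than 5 ppm, and the way to check is to compare with a direct sum of isotope masses. Her values already are direct sums. No simulator was involved, so changing software would not remove the offset.

Question 3. How should she judge the new measurement?

She should calculate error = 10⁶ × (observed − expected)/expected for each fully labeled peak. If all four errors fall within the instrument's specification, the masses support the identities and she can sign off. If the calibrants read correctly but the peptides do not, she should review her formulas, charge arithmetic and acquisition settings.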